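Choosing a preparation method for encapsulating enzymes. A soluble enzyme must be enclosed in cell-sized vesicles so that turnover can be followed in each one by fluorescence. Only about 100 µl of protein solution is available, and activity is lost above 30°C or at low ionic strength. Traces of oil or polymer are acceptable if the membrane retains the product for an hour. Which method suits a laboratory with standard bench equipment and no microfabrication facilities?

Inverted emulsion transfer is the best fit. It encapsulates efficiently in physiological salt, works cold and uses only 5 to 10 µl per preparation.

1. Dry POPC in a glass vial, add mineral oil to give 0.5 mg/ml, sonicate warm for 30 to 60 minutes, and cool.
2. Prepare the enzyme in its usual buffer plus 200 mM sucrose. Make an osmotically matched outer buffer with glucose, allowing for any glycerol in the enzyme stock.
3. Layer 200 µl of lipid oil over 500 µl of outer buffer and leave for 30 minutes to form a monolayer.
4. Emulsify 5 µl of enzyme solution in another 200 µl of lipid oil by dragging the tube across a rack.
5. Layer this on top and centrifuge at about 1,000 to 2,000 g for 10 minutes.
6. Remove the oil, collect the pellet with a fresh cut tip, and image in a BSA-coated chamber.

Practice with the fluorescent product alone to confirm retention for an hour. Resorufin, for example, leaks readily, while highly charged products stay inside. Start turnover by adding a permeant substrate outside, or include an impermeant one just before emulsifying and keep everything cold. A fluorescent dextran helps correct for loading differences.

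If emulsification inactivates the enzyme, add 1 mg/ml BSA inside. Failing that, PVA-assisted swelling is gentler, though it uses more protein and loads less evenly.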